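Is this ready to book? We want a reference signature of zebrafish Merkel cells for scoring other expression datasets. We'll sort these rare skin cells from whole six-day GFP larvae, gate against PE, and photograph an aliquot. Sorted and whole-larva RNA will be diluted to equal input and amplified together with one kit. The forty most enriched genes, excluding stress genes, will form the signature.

Unequal amplification is the usual objection with rare cells, but you have matched both input and chemistry. What remains untested is whether your selection rule means just one thing when every organ is on offer. If it has a second meaning, you will describe a mixture under a single name. Archaeologists risk this when they call ancient faeces human from lipids alone, since some such specimens are full of dog DNA and may record a dog's diet.

In your tube, the second contributor could be digestive tissue. Whether it enters through autofluorescence or weak GFP expression is unresolved, but PE gating and photographs cannot exclude it. Pancreatic cells devote so much RNA to enzymes made nowhere else that a few can take the highest ranks, above stress genes and true markers. Your Merkel score could then measure how much pancreas each dataset contains.

Book a small trial first. Pass GFP-negative siblings through the identical gate, and tighten it if their event rate is an appreciable fraction of the transgenic rate. Check sorted RNA for chymotrypsinogen, trypsin and elastase. If they are enriched, removing the viscera or requiring a second label should reduce them. Also drop the fixed cutoff of forty, since real markers may sit below the first hundred. Search down to the known Merkel genes, and build the signature from candidates confirmed by in situ hybridization in intact larvae.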